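Dear colleague,

If a marker amplifies from wheat missing a chromosome's end, you might place it on the surviving portion. With the standard line 1AL6 you could be wrong, since some supposedly lost DNA remains, possibly on another chromosome. One stock's peculiarity passes for a finding until other stocks are compared.

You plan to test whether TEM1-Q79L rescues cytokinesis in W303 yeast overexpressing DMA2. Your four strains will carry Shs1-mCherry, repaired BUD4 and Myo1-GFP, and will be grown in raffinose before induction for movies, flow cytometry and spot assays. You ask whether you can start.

Like the wheat mapper, you would be hearing from only one background, and crediting its quirks to the thing under test. Your repaired stock is the deletion line, and rescue is the map position. W303 normally truncates Bud4, which stabilizes split septin rings, and repairing it would make you underrate this suppressor. Nobody knows why.

Hyperactive Tem1 restores septin clearance and proliferation with either allele, but restores division by cytometry only with the truncation. Whereas the mapper can set a line aside, you need both of yours. Build control, defect, suppressor and defect plus suppressor with each allele, using the native truncation and never a deletion. Run cytometry and spots on all eight. Film the repaired four, plus the truncated defect and suppressed strains. Then report clearance, constriction, division and growth separately for each allele.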